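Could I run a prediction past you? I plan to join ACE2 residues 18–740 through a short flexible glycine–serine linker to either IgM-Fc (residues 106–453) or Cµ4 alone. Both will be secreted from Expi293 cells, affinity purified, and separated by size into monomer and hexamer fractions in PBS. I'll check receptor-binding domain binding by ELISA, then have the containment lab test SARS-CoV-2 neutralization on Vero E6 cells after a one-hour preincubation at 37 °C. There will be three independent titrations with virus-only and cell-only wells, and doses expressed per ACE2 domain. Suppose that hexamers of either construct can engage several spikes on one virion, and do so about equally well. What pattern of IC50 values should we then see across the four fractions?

I'd expect two pairs: both hexamers with low, similar IC50 values, and both monomer fractions with higher ones, probably close to each other.

Because you're dosing per ACE2 domain, simply carrying more copies earns the hexamer nothing. Its advantage comes from avidity. When one ACE2 lets go, others hold the molecule on the virion and allow rebinding, so less total ACE2 is needed. The two-chain monomers have much less scope for that. A gap of tenfold or more is plausible as a rough guess, though its size depends on spike spacing and reach.

I did wonder whether the larger Fc might destabilize ACE2 and muddy the comparison. It would have to inactivate a substantial fraction within the assay, though, and ACE2 folds independently, sits behind a flexible linker and should tolerate an hour at 37 °C. Each hexamer also shares its fusion with its own monomer, and your ELISA would reveal a major loss of binding. So I'd stay with IgM-Fc hexamer ≈ Cµ4 hexamer, both well below either monomer.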